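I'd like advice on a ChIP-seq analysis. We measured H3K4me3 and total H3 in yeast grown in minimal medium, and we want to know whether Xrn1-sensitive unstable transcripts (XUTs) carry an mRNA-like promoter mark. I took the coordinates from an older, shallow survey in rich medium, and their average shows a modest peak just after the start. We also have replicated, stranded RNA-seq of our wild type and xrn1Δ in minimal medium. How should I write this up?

A quick write-up could assign to all XUTs a peak that belongs to a few ordinary transcripts on the list. A modest average can come from a weak mark everywhere or a strong mark in a minority, and that survey cannot tell you which entries respond to Xrn1 in your medium.

Test that response first. Express RNA coverage per ten million mapped reads, average replicates, and compute (xrn1Δ + 1)/(wild type + 1) along each entry. Take a sustained rise of about twofold as a starting criterion. Entries with ample reads and no rise are doubtful members, while those with few reads remain unresolved.

Then replot H3K4me3 relative to H3 for responders, all other entries and the complete list, in unscaled 500 bp windows around the starts. Show coding genes and stable noncoding RNAs beside them.

Write about XUTs from the responders. If the peak lies mostly in the other entries, drop the claim. If responders keep it across nearby thresholds, check neighbouring promoters and independently mapped starts before reporting it.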